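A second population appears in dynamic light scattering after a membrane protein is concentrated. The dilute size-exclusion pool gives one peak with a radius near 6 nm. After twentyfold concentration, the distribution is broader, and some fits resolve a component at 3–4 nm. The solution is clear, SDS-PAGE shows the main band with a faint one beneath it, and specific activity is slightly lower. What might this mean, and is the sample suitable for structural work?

The 3–4 nm component is most likely empty detergent micelles concentrated alongside the protein. Excess detergent can also strip lipids and lower activity. The sample may be usable, but DLS cannot reliably resolve sizes this close, so check before committing it.

1. Concentrate buffer alone twentyfold in the same type of unit and measure it. A matching peak supports micelles, in which case concentrate less, use a larger cutoff or change device. At 50 kDa, polyethersulfone units can pass dilute DDM or DM that regenerated cellulose units retain. Micelle mass alone won't predict this, so repeat the buffer test after switching.
2. Compare equal protein loads from before and after concentration by SDS-PAGE. A growing lower band suggests proteolysis, calling for inhibitors and faster, colder handling.
3. Rerun analytical size exclusion. A new, later protein peak suggests dissociation, which added lipid or milder detergent may prevent.

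If the protein peak and band pattern are unchanged, reduce the detergent and proceed, since excess hinders crystallization and degrades cryo-EM contrast.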